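A hasty reader of FTMap output would dismiss a receptor pocket that attracts few clusters of simulated probes. Yet the customary cutoff comes from soluble proteins, and real receptor pockets often miss it, probably because other sites compete for probes. Any threshold borrowed from typical cases risks rejecting the unusual ones wholesale.

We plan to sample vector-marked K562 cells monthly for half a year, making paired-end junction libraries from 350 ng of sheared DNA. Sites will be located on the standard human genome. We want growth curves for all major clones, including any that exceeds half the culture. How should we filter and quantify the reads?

The tempting threshold here is 95% whole-read identity in BLAT. An integration's reads share one flank, so, like a low-scoring pocket, the entire site can be refused, probably because the line differs locally from the reference. Even the leading clone can vanish, inflating every other curve.

Use BWA-MEM without that cutoff. Filter on mapping quality, and demand 60 aligned bases, with the first three after the vector matching exactly. Quantify with unique molecular identifiers in the linker, because shear-length counts saturate for large clones even when corrected. Then sequence clones of known copy number k, looking for k sites near 1/k each, and keep the validated settings for every month.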